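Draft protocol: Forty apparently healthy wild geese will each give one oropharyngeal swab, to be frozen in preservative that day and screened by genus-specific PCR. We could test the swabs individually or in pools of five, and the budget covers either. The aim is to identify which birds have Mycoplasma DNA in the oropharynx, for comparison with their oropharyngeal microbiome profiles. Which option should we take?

Comments: Both options examine just one body site, which misleads if a negative there is taken to clear the whole host. In healthy wild geese, Mycoplasma is mainly cloacal, so a carrier survey needs cloacal swabs and would miss most carriers by using the throat.

Many of your negative birds may indeed be cloacal carriers. But your question concerns the oropharynx itself, and what lives in the cloaca can't alter the answer. The site is right, and individual testing is better because pools don't tell you which bird is positive.

1. Take one oropharyngeal swab per bird, and freeze it as drafted.
2. Extract and test each swab separately, with the usual PCR controls.
3. Match each oropharyngeal result to that bird's microbiome profile.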